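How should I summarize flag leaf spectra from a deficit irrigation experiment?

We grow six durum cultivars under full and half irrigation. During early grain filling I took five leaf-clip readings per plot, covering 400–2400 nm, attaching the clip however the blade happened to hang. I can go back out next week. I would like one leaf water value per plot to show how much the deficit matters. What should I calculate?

Most people would calculate (R860 − R1600)/(R860 + R1600) from the reflectances and average by plot, but your averages would contain an unknown mixture of upper and lower leaf faces. Turning a durum flag leaf over can shift an index as much as changing its irrigation. If stressed blades twist differently, that error also follows treatment, and extra readings won't remove it.

The lower face usually returns more light at 860 nm and less at 1600 nm, so it appears wetter. Yet at 1400 and 1900 nm, where water absorbs strongly, the upper face is the darker one. The apparent extra water underneath is probably an effect of anatomy or dry matter.

Use next week's visit this way:

1. Clip each leaf, flip it and clip it again, at both irrigation levels. Above all, label the two readings and keep them apart.
2. Subtract upper from lower and plot the average spectrum of differences. Look for positive values around 750–1170 nm and negative ones around 1500–1740 nm. These tell you which way any index should move.
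3. For each index, fit `index ~ face * irrigation + cultivar + (1|plot/leaf)`, adding blocks if you have them. Keep the interaction, since the near-infrared difference can weaken under drought.
4. Invert the PROSPECT leaf model to get equivalent water thickness. If it separates irrigation levels and agrees between faces, as expected, make its mean your plot value. Your fallback is the 1600 nm index from a single face. Indices at 970 nm are a poor bet for individual leaves.
5. For that single face, pick the upper to match canopy sensing or the lower to predict yield.
6. Measure area, fresh mass and oven-dry mass on some scanned leaves, then compare with (fresh mass − dry mass)/area.

Don't skip the weighing, because these expectations rest on limited optical evidence.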